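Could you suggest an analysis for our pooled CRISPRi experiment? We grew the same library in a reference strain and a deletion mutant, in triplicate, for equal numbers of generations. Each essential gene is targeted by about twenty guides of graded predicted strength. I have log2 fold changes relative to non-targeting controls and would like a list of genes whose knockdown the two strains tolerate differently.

Give every gene two scores, and report the union of the two hit lists.

Scale predicted strength s from 0 to 1 and fit a sigmoid f(s) per gene and strain, leaving f(0) free to be negative. The first score is the usual area, the mean of f_mutant(s) − f_reference(s). The second is f_mutant(0) − f_reference(0). For either, a negative value means greater sensitivity in the mutant.

You need the second because a gene that is already very sensitive has little room to look worse. Medium and strong guides drive both strains to the fitness floor, so only the weakest guides can separate them, and averaging across strengths dilutes that gap.

Get 95% intervals from a paired bootstrap that includes replicate variation. A gene is a candidate if either interval excludes zero, however small its area. For false discovery control, adjust both sets of tests together.

Before trusting a zero-strength hit, confirm that several weak guides agree and have counts above the detection limit. If even those saturate in both strains, use an earlier sample or mark the gene unresolved.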